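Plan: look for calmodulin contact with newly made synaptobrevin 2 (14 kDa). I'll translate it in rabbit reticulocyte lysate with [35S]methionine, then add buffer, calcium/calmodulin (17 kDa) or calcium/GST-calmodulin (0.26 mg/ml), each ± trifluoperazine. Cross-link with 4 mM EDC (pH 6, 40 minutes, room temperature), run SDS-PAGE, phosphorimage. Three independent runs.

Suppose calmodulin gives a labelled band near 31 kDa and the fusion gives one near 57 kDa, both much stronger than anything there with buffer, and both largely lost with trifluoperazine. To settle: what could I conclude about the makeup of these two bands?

The telling detail is that the band moves by about 26 kDa, the mass of GST, when the added partner is changed. Only newly translated protein carries the label, so both bands contain synaptobrevin 2. The sums fit: 14 + 17 gives 31 kDa, and 14 + 17 + 26 gives 57 kDa. An adduct with an unrelated lysate protein, or a synaptobrevin dimer, would have no reason to shift with the tag.

Could the 57 kDa band reflect synaptobrevin binding to GST itself? That would give the same mass, and there is no GST-only lane. However, untagged calmodulin gives the corresponding adduct with no GST added, and trifluoperazine, which blocks the hydrophobic pockets of calcium-calmodulin, largely removes both bands. GST would need its own affinity for synaptobrevin, with coincidentally similar drug sensitivity, while the attached calmodulin contributed little. That is too unlikely to alter the assignment, and a GST-only lane isn't needed to make it.

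EDC joins carboxyl and amino groups without leaving a spacer, so the partners must have been in direct contact. Any faint 31 kDa band with buffer would fit the lysate's own calmodulin.

Conclusion: the 31 kDa band is one synaptobrevin 2 cross-linked to one calmodulin, and the 57 kDa band is one synaptobrevin 2 cross-linked to one GST-calmodulin. Both reflect direct, trifluoperazine-sensitive binding through calmodulin.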